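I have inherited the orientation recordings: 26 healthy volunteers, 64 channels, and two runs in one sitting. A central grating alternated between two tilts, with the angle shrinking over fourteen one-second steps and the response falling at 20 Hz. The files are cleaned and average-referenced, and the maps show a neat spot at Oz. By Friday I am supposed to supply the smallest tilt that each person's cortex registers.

These voltages arise from a compact patch of visual activity riding on background rhythms that spread across the back of the head. The average reference leaves most of that background in place and can bring in jaw muscle activity. Subtracting nearby electrodes, a rough Laplacian, will cost me microvolts but may remove proportionally more noise, and that ratio sets the threshold.

So I will repair bad channels, then subtract the mean of Oz, O1, O2, POz and Iz everywhere. After averaging trials per step, I will compute z = (20 Hz amplitude − noise mean) / noise SD, using 13–18 and 22–27 Hz as noise. Each person gets one electrode, whichever has the best mean z over the seven largest tilts. Averaging the five would give me zero.

Going toward smaller tilts, I will mark the last nonsignificant step with at least three of its four predecessors above 2.33.

The gain is not guaranteed, so I will compare z-scores, failed estimates and between-run ICC(3,1) under both references.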